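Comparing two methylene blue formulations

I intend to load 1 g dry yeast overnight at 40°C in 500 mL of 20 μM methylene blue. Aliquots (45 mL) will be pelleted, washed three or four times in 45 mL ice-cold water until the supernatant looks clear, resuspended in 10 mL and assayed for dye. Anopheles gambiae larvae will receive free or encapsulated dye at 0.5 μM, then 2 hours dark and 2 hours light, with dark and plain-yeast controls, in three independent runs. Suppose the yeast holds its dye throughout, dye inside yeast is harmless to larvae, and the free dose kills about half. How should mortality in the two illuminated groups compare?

I'll follow the dye from the loading flask. Each 45 mL aliquot contains 0.9 μmol of methylene blue and about 90 mg of yeast. Complete uptake would give 90 μM in the final 10 mL, so reaching 0.5 μM would take a 180-fold dilution. Even 10% uptake would leave an 18-fold dilution.

Could unbound dye travel with the pellet and kill larvae? If roughly 0.5 mL of liquid remains after each spin, every wash dilutes it about ninetyfold, and three washes leave almost none of the original solution. A clear supernatant is only a crude test, so I'll pessimistically allow 1 μM in the last one. Resuspension brings that to 0.05 μM, and dosing brings it to roughly 0.003 μM or less. That is over a hundred times below the dose that kills half, so carryover can't plausibly matter.

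The assay could also miss some dye. Living yeast can reduce methylene blue to its colourless form, and binding or incomplete extraction can lower the absorbance. I would then add more loaded yeast than intended. That matters for stating the dose, but extra harmless dye is still harmless, and even a several-fold error leaves the free carryover negligible.

Finally, the dye enters the wells and the larval gut. Leakage or digestion could release it in a real experiment, but I'm supposing that the yeast holds it throughout and that it is harmless there. That leaves no route to a meaningful active dose.

I therefore expect about 50% mortality with illuminated free dye and only background mortality with illuminated encapsulated dye, similar to the plain-yeast and dark controls. If the encapsulated group did die in substantial numbers, I'd question the assumptions about retention or harmlessness before blaming the washes.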